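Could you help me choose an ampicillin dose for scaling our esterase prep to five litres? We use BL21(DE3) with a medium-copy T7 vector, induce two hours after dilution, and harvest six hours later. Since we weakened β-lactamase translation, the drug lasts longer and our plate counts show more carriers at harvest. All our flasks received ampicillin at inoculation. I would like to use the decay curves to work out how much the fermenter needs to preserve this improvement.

First find out whether the improvement needs ampicillin. In induced T7 cultures it can persist without any, probably because making less marker burdens cells less, although that is unproven.

Induce both vectors with and without ampicillin. At harvest, divide selective by plain colony counts, using plates that kill the host but recover both carriers. Subtract old retention from new in each medium. If the gains match, your decay curves cannot identify a dose that preserves the benefit. If the gain shrinks without drug, test doses using measured time above the inhibitory concentration.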